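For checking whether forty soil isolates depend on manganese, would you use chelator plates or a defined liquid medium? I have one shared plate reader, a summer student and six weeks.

I'd use defined liquid medium, with and without manganese. Chelators bind several metals and agar brings its own, so poor growth on chelator plates is hard to attribute to manganese. The shared reader needn't limit you, because you can incubate elsewhere and take one or two readings a day.

Spend the first two weeks finding a medium that supports most isolates. I'd start with MOPS minimal medium containing glucose and succinate, amino acids, vitamins and trace metals without manganese. Use ultrapure water and plasticware, filter sterilise, and avoid yeast extract. Pilot it with six varied isolates and, if available, a manganese uptake mutant to show that the dropout is really limiting. Lactiplantibacillus plantarum also works, provided it grows in your supplemented medium.

Make a second version with iron and zinc also left out, since even 1 micromolar iron can sometimes hide a manganese shortage, possibly by replacing it in enzymes. How widely this applies to soil isolates is uncertain, so run both versions. If the pilot isolates barely grow in the leaner one even with manganese, add back just enough iron and zinc for measurable growth.

Screen in weeks three and four, comparing no added manganese with 5 micromolar in triplicate in each version. That is 480 wells, or ten plates with blanks and controls if you fill the outer wells with water. Wash the cells twice, inoculate 150 microlitres at an OD of about 0.01, and incubate at 25 to 28 °C with shaking and humidity for two to five days. Then dilute 1:100 into the same conditions and grow again, since stored manganese can hide a requirement in the first passage.

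Use week five to repeat the hits from fresh colonies across 0.01 to 10 micromolar manganese, leaving week six for delays. A reproducible halving of growth that manganese reverses is a reasonable cutoff. For hits seen only in the leaner medium, add iron and zinc back separately, and record the dependence as conditional. Record negatives as having no requirement detected, since traces may suffice, and isolates that fail in all conditions as untested. If even your control grows normally without manganese, treat the organic components with Chelex before adding the other metals.

Chelator plates are the better fallback for filamentous, clumping or fastidious isolates. Spot them on roughly 0.05 to 1 mM EDTA, comparing rescue by manganese, zinc and iron, and treat those hits as provisional. Have the student freeze all forty before starting.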